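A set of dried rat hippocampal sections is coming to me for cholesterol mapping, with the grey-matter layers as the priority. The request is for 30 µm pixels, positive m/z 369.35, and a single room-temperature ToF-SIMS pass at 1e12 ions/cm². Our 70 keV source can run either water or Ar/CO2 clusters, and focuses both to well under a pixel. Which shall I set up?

Spot size is what people usually query with big clusters, but both fit inside my pixels. I am more wary of treating two methods as interchangeable because both are gentle. Doing little harm says nothing about how efficiently either turns a sample into something countable.

Ar/CO2 lacks water's boost to ionisation and can leave grey matter almost dark, so I could lose the very layers requested. It even gives less m/z 369 from dried brain than 40 keV C60, which breaks more cholesterol but probably throws out more material. C60 would be a doubtful fallback, though, given how much its grey-matter results differ among labs.

I will set up water, aiming for 0.20 eV/u, which means roughly 20,000 molecules per cluster. That is the positive-mode optimum on films, and neither settings nor rankings transfer automatically to another sample or polarity. Before using the real sections, I will run both beams on a spare at identical dose, average the yields from five cortical and five callosal areas, and check that cholesterol appears right across the hippocampus.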